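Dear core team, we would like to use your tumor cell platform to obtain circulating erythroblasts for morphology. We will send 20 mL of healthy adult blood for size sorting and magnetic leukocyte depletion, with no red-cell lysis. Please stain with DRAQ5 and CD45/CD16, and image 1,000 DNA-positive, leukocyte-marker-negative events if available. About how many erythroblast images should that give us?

Thanks for the request. People usually fear losing erythroblasts to lysis buffer, but your plan uses none.

Our concern is that nothing in the selection asks the target to show what it is. Size, DNA content and missing antigens are all properties that a piece of a cell can share with a whole one. Removing the cells that do carry antigens then makes such pieces a larger share of what remains.

On this kind of platform, the pieces are bare nuclei. They can be large enough to travel with nucleated cells, and neither beads nor lineage antibodies recognise them. Expect perhaps two thirds of your gate to be bare nuclei, and only 200 to 250 of 1,000 images to be erythroblasts. These figures are thinly supported and donors vary. Accepting the whole gate would risk describing naked nuclei as erythroblasts with very scant cytoplasm.

We suggest adding glycophorin A, CD41 and fluorescent concanavalin A, a lectin that labels the nuclear envelope. Because it also binds other membranes, we would set its threshold on intact cells and isolated nuclei. If you want fixed slides, we would stain first and verify that the separation survives fixation.

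Bare nuclei, leukocytes, erythroblasts and megakaryocytes can together account for over 90% of the product's DNA-positive background. We would report lectin-positive, lineage-negative objects separately as bare nuclei, check them in brightfield, and supply as erythroblasts only the glycophorin A-positive cells below threshold for the other three stains.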